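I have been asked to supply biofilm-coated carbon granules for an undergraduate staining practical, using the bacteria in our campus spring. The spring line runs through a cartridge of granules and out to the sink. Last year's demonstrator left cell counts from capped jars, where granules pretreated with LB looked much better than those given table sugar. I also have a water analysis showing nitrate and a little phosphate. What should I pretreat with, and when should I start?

I should use sucrose and start about eight days before class, as the biofilm peaks and then fades. First I will multiply each nutrient's concentration by the total litres passing through, then divide by dry granule mass. Loading 24 mg sucrose per gram calls for at most about 1.2 mg nitrogen and 0.26 mg phosphorus. The jars got one helping of minerals, but my cartridge gets continual refills while the sugar stays put, so it could beat LB severalfold. Evidence beyond one groundwater is lacking, so I will rehearse with both.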